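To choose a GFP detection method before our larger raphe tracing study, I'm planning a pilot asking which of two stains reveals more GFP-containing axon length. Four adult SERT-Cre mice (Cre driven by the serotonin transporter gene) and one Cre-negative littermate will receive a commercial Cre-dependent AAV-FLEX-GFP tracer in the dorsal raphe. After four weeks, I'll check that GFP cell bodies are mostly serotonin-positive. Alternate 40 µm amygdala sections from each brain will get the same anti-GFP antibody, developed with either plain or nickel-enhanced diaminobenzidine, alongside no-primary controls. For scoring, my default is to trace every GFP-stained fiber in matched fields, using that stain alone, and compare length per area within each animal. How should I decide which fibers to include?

What I will be tracing is reaction product wherever the antibody and detection reagents have bound. I want that to represent GFP-containing axon, so what else could draw a fiber? Endogenous peroxidase, nonspecific detection reagents or nickel-darkened background could, but those should appear in the no-primary sections. Off-target binding by the primary should appear in the Cre-negative littermate, which gets both stains. I therefore have a way to see whether either method adds false length.

Could some GFP fibers be nonserotonergic? Injecting adults avoids labelling cells that expressed the transporter only during development, and the littermate and cell body check address leak and specificity. Besides, a nonserotonergic axon containing GFP is still a valid target when I am comparing GFP detection, and alternate sections share the same labelled population.

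Would requiring a second marker help anyway? Serotonin or transporter staining can be weak in real GFP axons, so I would discard valid fibers and make the result depend on another stain's sensitivity. Requiring GFP fluorescence would do the same. Either could remove exactly the faint fibers that distinguish the two methods, as could a cutoff for thickness or darkness.

Both stains may miss axons deep in a 40 µm section, but thickness and primary antibody are shared, and I only need relative yield. Nickel may turn a row of faint beads into a traceable line, which is part of the benefit I am testing. Comparing matched fields within animals handles differences in injection and regional density, and four mice are reasonable for spotting a large, consistent advantage.

I'll keep my default and trace every GFP-stained profile recognizable as a fiber, using that stain alone and the same morphological criteria for both methods, then compare length per area within each animal.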